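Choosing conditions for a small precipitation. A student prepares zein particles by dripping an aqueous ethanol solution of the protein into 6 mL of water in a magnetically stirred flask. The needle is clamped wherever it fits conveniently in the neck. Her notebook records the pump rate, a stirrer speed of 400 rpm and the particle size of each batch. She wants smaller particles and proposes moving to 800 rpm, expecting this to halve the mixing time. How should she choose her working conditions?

She should vary the distance the drops fall together with the stirrer speed. With adequate stirring at this scale, a fall of three or four centimetres can make mixing about five to eight times faster than feeding at the surface. Doubling the speed can make it about three to five times faster. Her inverse scaling may thus underestimate the stirrer, while her unrecorded clamp position may matter even more.

A drop falling a height h arrives at speed √(2gh), where g is gravitational acceleration. It probably penetrates into the circulation, whereas surface feed lingers on top, although this explanation is unconfirmed. Under weak stirring the benefit can disappear, so testing height at just one speed can mislead.

The procedure is as follows.

1. Test every combination of at least three heights and three speeds, such as 0, 2 and 3.5 cm with 200, 400 and 800 rpm. Measure from the liquid surface and clamp the needle.
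2. Backlight the flask in a flat-sided water bath.
3. Charge it with acidified methyl red and thymol blue solution, then add one drop carrying equivalent base. Film at 240 frames per second, at least four times per combination.
4. For each frame, compute the standard deviation of normalised green intensity in a fixed region. Mixing time is the time to a 95% approach to the final value, averaged over the last ten frames.
5. Accept a ranking only when the difference stands clear of replicate scatter.
6. Make particles at the promising settings and measure size, polydispersity and yield. The fastest mixing can cost much of the yield, so an intermediate setting may be best.

For shear-sensitive proteins, also hold the needle wall shear rate, 32Q/(πd³), constant, where Q is flow rate and d is bore diameter.

The ratios above rest on single drops in one geometry and a surrogate liquid. Remeasure for other vessels, solvents, longer falls, sustained feeding or jets.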